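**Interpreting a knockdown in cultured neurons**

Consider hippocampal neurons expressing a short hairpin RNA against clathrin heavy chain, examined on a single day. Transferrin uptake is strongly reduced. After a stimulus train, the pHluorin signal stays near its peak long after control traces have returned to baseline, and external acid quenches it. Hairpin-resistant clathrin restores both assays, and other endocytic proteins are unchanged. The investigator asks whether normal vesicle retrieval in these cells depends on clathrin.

A single knockdown level is troublesome when retrieval looks normal. Transferrin uptake can be largely lost with a quarter of clathrin remaining, whereas retrieval may hold until nearer an eighth. Anyone claiming independence must therefore plot both processes against measured residual protein. Laboratories disagree about this behavior, so those levels should be checked in one's own preparation.

Here, retrieval has already failed. The knockdown was evidently deep enough, and no further series is needed to answer the question. Proceed with the standard comparison. Scale each trace as (F − baseline)/(peak − baseline), take the initial decay slope in percent per second, and compare control, knockdown and rescued cells across independent cultures.

The acid quench places the stranded reporter in contact with the bath, which argues against slow reacidification of internal compartments. Rescue and the unchanged partner proteins tie the defect to clathrin loss. The straightforward reading is correct: normal retrieval depends on clathrin under these conditions. The experiment does not identify the failing step or exclude every indirect effect.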